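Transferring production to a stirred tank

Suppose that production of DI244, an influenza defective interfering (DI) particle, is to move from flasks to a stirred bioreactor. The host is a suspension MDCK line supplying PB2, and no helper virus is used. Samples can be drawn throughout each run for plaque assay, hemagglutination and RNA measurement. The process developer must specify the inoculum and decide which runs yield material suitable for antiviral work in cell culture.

A large vessel makes a small inoculum attractive, and particle counts appear to justify the saving. In PB2-supplying MDCK cells, DI244 seeded at 0.0001 plaque-forming units (PFU) per cell reaches about the same plaque and hemagglutination titers as DI244 seeded at 0.01. It nevertheless contains much less DI RNA, and its suppression of a low virus dose is over tenfold weaker. Neither titer measures interference, whatever vessel the sample comes from.

The cause is unsettled. Cells that provide PB2 may allow particles without the DI segment to spread, or the segment may be copied or packaged poorly during the longer culture. The procedure is the same in either case.

First, calculate the inoculum. The seed volume in milliliters is 0.01 multiplied by the total cell number, divided by the seed titer in PFU per milliliter. An input of 0.01 is the default, although it is not clearly better than 0.001. Raising it to 0.1 slightly lowers titers and weakens suppression while leaving DI RNA similar, which is why RNA alone cannot grade a run. When establishing a new reactor system, compare 0.1, 0.01, 0.001 and 0.0001.

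Second, follow the plaque titer on complementing cells and harvest each run at its maximum, before the decline that follows.

Third, measure interference. Apply 125 μL of harvest per million non-complementing cells, with medium alone as the control, and add standard virus at 0.01 PFU per cell. The low challenge is essential, as a multiplicity of 10 masks the differences being sought. At 24 hours, titrate the released virus by plaque assay on non-complementing cells.

Finally, express each result as control yield divided by treated yield. Keep the run with the highest ratio and write its inoculum into the process specification.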